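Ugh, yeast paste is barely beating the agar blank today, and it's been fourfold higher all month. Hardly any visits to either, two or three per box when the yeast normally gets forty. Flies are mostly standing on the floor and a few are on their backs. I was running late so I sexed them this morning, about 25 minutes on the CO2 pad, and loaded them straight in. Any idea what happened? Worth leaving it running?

It's almost certainly the CO2. Twenty-five minutes is a long exposure, and with no recovery time flies can stay sluggish for hours. Dry gas also chills and dehydrates them. Flies on their backs and so few visits to either spot point away from the yeast.

I'd stop the run and log it as an anaesthesia failure. Even if they perk up, it won't be comparable with the rest of the month. For the rerun:

1. Sort fresh flies today in small batches, keeping each under about five minutes on the pad at the lowest flow that holds them.

2. Give them at least 24 hours on food, ideally 48, then do your usual starvation with water available. Lay the vials on their sides until they wake so they don't stick in the food.

3. Load by aspirator or tapping, without gas. First tap a vial down and check that most climb within ten seconds or so.

If you need data today, use spare flies that haven't been gassed and sex them afterwards, treating it as a separate mixed-sex run. If rested flies also flop, check for overlong starvation, an overheated room or cleaning residue in the boxes.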